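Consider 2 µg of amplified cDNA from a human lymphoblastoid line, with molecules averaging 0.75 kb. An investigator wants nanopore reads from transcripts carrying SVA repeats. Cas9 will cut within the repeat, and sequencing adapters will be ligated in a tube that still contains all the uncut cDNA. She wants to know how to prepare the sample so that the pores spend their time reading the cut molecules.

Each molecule has two ends and weighs about 660 daltons per base pair, so picomoles of ends ≈ 3 × micrograms ÷ kilobases, here 8. Each end offers a phosphate and a hydroxyl. Phosphatase removes only the former, leaving 8 pmol of hydroxyls that probably tether unreadable, pore-occupying adapters.

It follows that she should first cap them using terminal transferase and ddGTP, then dephosphorylate and cut. Cas9 masks one new end, so protease digestion and inactivation precede tailing and ligation. The mechanism remains unproven, but early adapter occupancy should approach zero instead of exceeding half.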